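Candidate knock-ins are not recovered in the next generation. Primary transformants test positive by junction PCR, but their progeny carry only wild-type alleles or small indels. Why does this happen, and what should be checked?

Most often the insertion is somatic: junction PCR detects a few edited cells that never contribute to the germline. Check the following, in order.

1. Confirm that the signal is real, since contamination or PCR template switching can mimic junctions. Sequence both junctions from fresh DNA using primers outside the arms, with water and wild-type DNA spiked with donor as controls.

2. Test several tissues. Weak or patchy signals indicate mosaicism, so screen 100 or more progeny in pools, in plants using seed from positive branches.

3. Genotype progeny with insert-specific primers, because spanning PCR favours shorter alleles.

4. Look for sterility or aborted embryos, and try reciprocal crosses if the allele seems harmful.

If nothing transmits, regenerate from positive tissue or express Cas9 from an egg cell or early embryo promoter.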